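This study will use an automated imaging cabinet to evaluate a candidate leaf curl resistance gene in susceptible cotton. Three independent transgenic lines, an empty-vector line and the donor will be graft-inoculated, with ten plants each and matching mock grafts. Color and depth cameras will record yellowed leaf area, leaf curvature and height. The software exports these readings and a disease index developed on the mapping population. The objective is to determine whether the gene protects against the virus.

**Outcomes.** Yellowed area, curvature and height will be analyzed as three separate outcomes. The disease index will not determine the verdict, and no sum or maximum will replace it. An index works when symptoms vary together, as they may during mapping. A lone gene can reduce virus tenfold or more and suppress one symptom while another stays near control levels and keeps the index high. Precise cameras do not remove this problem.

**Expected effect.** The reference will be the empty-vector line, and matching the donor will not be required. We will anticipate partial protection if mapping progeny homozygous for the resistant locus were sicker than the donor, and dosage effects if heterozygotes were intermediate.

**Measurements.** Each reading will be expressed as a difference from the median of that line's mocks. Staff checking images will be blind to genotype. Imaging is provisionally set for days 10, 14 and 28 and will move with disease progress in controls, since a single date can miss temporary protection.

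**Comparisons.** With the plant as the unit, each line will be compared with the reference by Mann–Whitney test for each outcome and date, with Holm correction. This sample size is suited to large effects.

**Viral load.** Viral DNA in young leaves will be measured by qPCR. Fold reduction will equal reference load divided by line load. We will plot every outcome against load, because evidence for diverging symptoms is limited to one gene, host and virus.

**Decision.** Resistance requires reproducibly lower load and improvement in at least one symptom in independent lines. The responsive symptom will be fixed before the repeat. Persistent symptoms will be reported as incomplete protection, and improvement at unchanged load as possible tolerance.

**Follow-up.** Grafting already avoids the question of obstructed Agrobacterium delivery. A negative finding will be accepted only after checking splice isoform and protein accumulation.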